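A living thing is never simply on pause, and what it experiences while waiting goes with it. Insulin-producing cells purified from adult rats will multiply when given a glucocorticoid early in serum-free culture. Start a week late and they can ignore it, though nearly all are alive.

Now think of C57BL/6J mice, which learn to fear a tone more readily after watching it paired with shocks to others. Cage the watchers singly from the preceding day, and they learn less. Neither effect is explained, but both arise outside the test itself.

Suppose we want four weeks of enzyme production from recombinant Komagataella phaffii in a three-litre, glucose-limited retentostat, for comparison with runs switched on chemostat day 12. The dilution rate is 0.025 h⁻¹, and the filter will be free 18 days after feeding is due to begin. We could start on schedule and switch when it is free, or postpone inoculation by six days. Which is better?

The first option lengthens a holding period, and matching the later conditions may not cancel its effects. Our chemostat is the dish before dosing, or the cage before training. Steady readings there don't tell us how cells will meet scarcer glucose, and we could blame an inferior run on enzyme production.

In this yeast, those six additional days can nearly double maintenance during retention and reduce both viability and biomass yield. That's only about five more generations. The evidence comes from a single strain, and the mechanism is open. So postpone inoculation. Give the chemostat a maximum duration as well as a minimum, confirm steady state, and switch on day 12, at about seven volume changes, just as in the comparison runs.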